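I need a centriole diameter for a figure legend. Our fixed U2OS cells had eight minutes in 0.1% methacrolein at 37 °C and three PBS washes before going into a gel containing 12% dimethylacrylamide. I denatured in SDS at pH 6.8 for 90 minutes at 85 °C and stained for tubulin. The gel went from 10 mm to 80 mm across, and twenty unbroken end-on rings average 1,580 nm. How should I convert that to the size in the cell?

Dividing by the gel's expansion factor is the usual first move, and it is right here. It becomes misleading when methacrolein anchoring runs well beyond 7–10 minutes, because dense structures then lag behind the gel, reaching only about fivefold in an eightfold gel after hours. Your cells had eight minutes followed by washes, so that concern does not apply. The factor is 80/10 = 8, and 1,580/8 gives about 198 nm. Report that as the tubulin ring diameter, together with its spread, the number of centrioles and the gel factor.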